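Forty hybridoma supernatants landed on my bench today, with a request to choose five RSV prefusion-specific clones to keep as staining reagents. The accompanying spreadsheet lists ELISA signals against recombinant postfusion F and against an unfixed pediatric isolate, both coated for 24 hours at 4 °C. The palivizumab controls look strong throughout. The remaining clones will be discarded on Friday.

I can't discard anything yet. Many clinical isolates deteriorate faster at 4 °C than at 20 °C, and that coating could have removed much of the prefusion F, making the best clones look negative. Palivizumab reports total F, which would stay unchanged.

I'll rescreen on fresh virions, coated in PBS for an hour or two at 20 °C and used immediately. Since neither this timing nor this isolate has been validated, I'll check prefusion-specific AM22 beside palivizumab. Then I'll keep the clones that bind those virions strongly without binding postfusion F.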